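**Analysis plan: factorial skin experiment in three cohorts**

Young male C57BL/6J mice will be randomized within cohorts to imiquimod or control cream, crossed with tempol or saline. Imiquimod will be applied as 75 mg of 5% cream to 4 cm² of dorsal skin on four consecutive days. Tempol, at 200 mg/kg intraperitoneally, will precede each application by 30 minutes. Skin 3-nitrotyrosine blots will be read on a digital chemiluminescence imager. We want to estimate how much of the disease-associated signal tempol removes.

**Sampling.** All four arms will be collected about 30 minutes after the fourth injection, when the last cream application would be due. Injections will be staggered, time since the previous cream will be matched, and skin will be snap-frozen on removal.

**Rationale.** Tempol brings the signal in inflamed skin down within half an hour, but diseased levels return by 24 hours. This happens even though daily treatment lessens macrophage influx and discomfort behaviors. A conventional day-five harvest could therefore give an estimate near zero, which neither additional cohorts nor a more sensitive imager would correct.

**Calculation.** Each mouse will contribute one value, its unsaturated whole-lane intensity divided by GAPDH intensity. The model will include cream, injection, their interaction and cohort. With S as the imiquimod-saline mean, T as the imiquimod-tempol mean and H as the mean for control cream with saline, the fraction removed is (S − T)/(S − H).

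**Reporting.** We will give this fraction and the difference S − T, with confidence intervals, as the reduction in blot signal 30 minutes after dosing.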